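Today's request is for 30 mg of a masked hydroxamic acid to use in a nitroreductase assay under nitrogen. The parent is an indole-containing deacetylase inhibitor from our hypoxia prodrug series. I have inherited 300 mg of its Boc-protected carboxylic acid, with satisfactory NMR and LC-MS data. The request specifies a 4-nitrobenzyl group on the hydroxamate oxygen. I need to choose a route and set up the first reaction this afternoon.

The standard approach couples an O-substituted hydroxylamine to the acid, and its weakness is that the hydroxylamine has to survive long enough to react. That becomes a real problem with the 1-methyl-2-nitroimidazol-5-ylmethyl reagent, which is unstable. For that mask, I would make the protected hydroxamic acid and alkylate it with the chloride, using sodium hydride in cold DMF.

My mask is 4-nitrobenzyl, though. Its hydroxylamine is an ordinary reagent, sold as the hydrochloride, so I have no reason to reorder anything. Coupling also fixes the attachment through oxygen from the outset.

I will combine the acid with O-(4-nitrobenzyl)hydroxylamine hydrochloride, PyBOP and triethylamine in THF, allowing extra base to neutralize the salt. I will follow the reaction by LC-MS and expect somewhere around 60–90%. Then I will take off the Boc groups with trifluoroacetic acid and triisopropylsilane in dichloromethane and purify the product. Once NMR confirms its identity and HPLC shows no free parent, it can go to the enzyme assay.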